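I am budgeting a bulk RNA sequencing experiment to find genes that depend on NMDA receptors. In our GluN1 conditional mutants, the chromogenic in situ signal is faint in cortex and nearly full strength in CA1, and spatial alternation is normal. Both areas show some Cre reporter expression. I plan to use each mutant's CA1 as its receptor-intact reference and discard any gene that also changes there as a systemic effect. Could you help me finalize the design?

Test your reference tissue before paying for libraries. Cre has acted in CA1, where a nonlinear stain and successful alternation can both miss mosaic deletion. Loss in around half the neurons is possible, although the evidence is too sparse to predict your line. Your filter could then discard the very genes you want.

First, take several mutants and floxed littermates at the age you tested and will harvest. Voltage-clamp CA1 pyramidal cells near −77 mV, omitting magnesium and including GABA receptor blockers and 15 µM glycine.

Second, give each cell with clear spontaneous events its own verdict. It is negative if its events are all fast and 20 µM NBQX removes them. It is positive if slow events remain until you add 50 µM D-AP5. Littermate cells should be almost uniformly positive.

Third, calculate the negative proportion and its exact binomial interval, taking account of clustering by animal. If substantial loss remains plausible, or you cannot record, abandon the filter and compare each region with the same region in Cre-negative floxed littermates.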